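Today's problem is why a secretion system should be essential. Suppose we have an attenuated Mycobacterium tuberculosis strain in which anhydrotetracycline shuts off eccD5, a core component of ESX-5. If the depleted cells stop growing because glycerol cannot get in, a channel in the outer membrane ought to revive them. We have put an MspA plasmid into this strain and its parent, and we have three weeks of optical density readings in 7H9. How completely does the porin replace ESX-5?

Those curves will tend to understate the answer. 7H9 supplies roughly 4 µM copper and 3.5 µM zinc, and either alone can inhibit the conditional strain carrying MspA. Removing just copper therefore leaves the problem in place. The sensitivity can appear without repression, while the parent with MspA grows normally and gives you no warning.

So build the medium yourself, adding neither metal. Per litre, use 2.5 g Na₂HPO₄, 1 g KH₂PO₄, 0.5 g each of monosodium glutamate and ammonium sulfate, 50 mg MgSO₄·7H₂O, 1 mg pyridoxine hydrochloride, and 0.5 mg each of biotin and CaCl₂. Include 0.5% glycerol and 0.01% tyloxapol, without albumin or Tween. Everything will grow more slowly. If necessary, restore 40 mg/L ferric ammonium citrate, because iron is tolerated.

Within this medium, rescue means that the repressed porin strain matches the unrepressed controls while the repressed empty-vector strain stays inhibited. The evidence rests on one conditional strain growing on glycerol, so return each metal separately to see what yours tolerates.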